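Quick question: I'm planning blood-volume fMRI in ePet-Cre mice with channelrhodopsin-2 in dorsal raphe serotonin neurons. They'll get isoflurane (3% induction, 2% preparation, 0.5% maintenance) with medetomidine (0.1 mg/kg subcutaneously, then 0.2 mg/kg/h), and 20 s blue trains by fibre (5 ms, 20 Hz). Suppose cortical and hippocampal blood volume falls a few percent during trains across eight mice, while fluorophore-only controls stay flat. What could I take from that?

I'd take it that activating dorsal raphe serotonin neurons lowers cortical and hippocampal blood volume in this sedated preparation. The flat controls make light or heating an unlikely explanation.

Could isoflurane be stopping the cells from responding? It does dampen their spontaneous firing, but 0.5% is a low dose, the higher preparation levels largely wash out over minutes to tens of minutes, and channelrhodopsin still depolarises neurons well under anaesthesia. They needn't follow every pulse to exceed their usual few spikes per second. Besides, missed spikes would shrink the response, and couldn't create one that appears only with the opsin. So your result would itself show that you drove them enough.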